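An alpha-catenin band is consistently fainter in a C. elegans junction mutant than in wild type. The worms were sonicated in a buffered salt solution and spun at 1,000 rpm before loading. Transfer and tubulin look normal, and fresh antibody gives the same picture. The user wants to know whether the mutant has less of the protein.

The missing protein may be in the discarded pellet. Without detergent, even this spin can sediment a large, genotype-dependent share, mimicking a twofold loss that tubulin normalization cannot correct.

Boil whole worms in SDS sample buffer and blot them uncleared. Separately, repeat your preparation, resuspend each pellet to its supernatant's volume, and load equal volumes. From the pellet and supernatant signals, calculate p = P/(P + S) for each strain. A higher p with an undiminished total indicates redistribution. Report reduced abundance only if the uncleared total falls.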